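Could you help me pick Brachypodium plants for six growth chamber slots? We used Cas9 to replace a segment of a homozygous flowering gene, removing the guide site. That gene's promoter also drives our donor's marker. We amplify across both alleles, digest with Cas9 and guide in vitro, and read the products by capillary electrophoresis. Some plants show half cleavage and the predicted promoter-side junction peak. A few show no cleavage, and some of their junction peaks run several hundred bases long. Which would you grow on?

Most people would fill the chamber with the half-cleaved plants, since they look like clean heterozygotes. But your donor carries the target's promoter, so it can recombine with itself or another copy and insert that junction elsewhere. Precise capillary sizing and template-switching controls cannot expose this, because the molecule is real. Ectopic targeting and chimerism can give the same pattern.

I would give the first slots to uncleaved plants with any junction peak. Losing both sites probably marks strong, early cutting, sometimes with one allele replaced and the other mutated.

1. Map your primers against all the transferred DNA, especially the marker cassette.
2. Run a starting-line control that cuts completely. Divide cleaved peak area by total area, using a signal proportional to DNA mass, and bin plants near 0, 50, 75 or 100%.
3. Record the long junctions and keep them. They may be donor inserted into donor, but may also be true targeting with end joining on that side.
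4. Advance junction-positive plants at 0%, fill spare slots from the 50% group, and rank the rest last.
5. Self each and genotype about twelve offspring. For a nonchimeric heterozygote, the chance of at least one replacement homozygote among n offspring is 1 − 0.75^n, or 97% for twelve. Test more from suspected chimeras.
6. Use a PCR specific to the original allele to find seedlings that lack it but retain the junction. Confirm by size or sequencing that their spanning product is entirely donor-derived. A junction segregating independently of the target lies elsewhere.
7. Check both ends by DNA blotting and long-range PCR, even when the screened junction is correct.

Resistance only improves your odds, since end joining alone can destroy both sites. The ranking rests on scant evidence and inferred nuclease activity, so let your progeny results show whether it holds at this locus.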